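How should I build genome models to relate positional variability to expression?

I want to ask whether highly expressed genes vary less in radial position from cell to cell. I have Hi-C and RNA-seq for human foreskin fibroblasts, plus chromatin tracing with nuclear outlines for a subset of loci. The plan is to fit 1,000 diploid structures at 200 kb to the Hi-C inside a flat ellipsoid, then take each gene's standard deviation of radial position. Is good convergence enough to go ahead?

Hi-C is the only data you are fitting, so radial placement will depend heavily on how many rare interchromosomal contacts you keep. Convergence won't reveal whether you kept enough.

With idealized, simulated fibroblast contacts and a setup like yours, retaining interchromosomal probabilities down to 0.002 recovers the reference model's radial positions. Cutting at 0.008 does not, and higher cutoffs also weaken the separation of active from inactive chromatin. Both effects matter when you are relating position to expression.

Why should contacts found in just a few structures matter so much? The specific pairs might carry information about position, or their sheer number might counterbalance the restraints within chromosomes. You needn't settle that, because the procedure is the same either way:

1. Uncouple the interchromosomal cutoff from the intrachromosomal one and target about 0.002. That admits contacts expected in two of your 1,000 structures. Keep them even though they are near the sampling limit.

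2. Begin with the high-probability contacts, optimize to convergence, add the next tier, and repeat until you reach the target. Neither satisfied restraints nor reasonable distances within chromosomes justify stopping sooner.

3. Build another population to 0.008 with all other settings identical. Random ligation and counting noise weigh most on rare contacts, so the benefit of 0.002 isn't established for a measured map like yours.

4. Keep the tracing out of both fits, and compare how well each population reproduces the imaged radial positions. Since you care about variability, look at the spread for each locus as well as its mean.

5. If you obtain lamin DamID, include it in the final model. It greatly improves lamina contact predictions, which are relatively poor from experimental Hi-C alone in these flat nuclei.

Take the cutoff that the tracing favors, calculate your standard deviations there, and then bring in the RNA-seq.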